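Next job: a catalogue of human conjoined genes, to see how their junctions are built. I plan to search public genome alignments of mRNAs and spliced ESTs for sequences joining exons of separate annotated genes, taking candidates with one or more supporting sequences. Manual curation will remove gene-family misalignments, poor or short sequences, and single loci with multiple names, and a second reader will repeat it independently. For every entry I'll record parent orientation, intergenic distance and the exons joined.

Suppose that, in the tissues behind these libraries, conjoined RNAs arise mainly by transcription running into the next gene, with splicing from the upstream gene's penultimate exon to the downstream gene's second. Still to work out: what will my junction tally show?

If my tally came out wrong despite two readers agreeing, I'd look upstream of curation, at library construction. A ligation or template-switching chimera can align perfectly, and I accept single sequences. But such accidents mostly join unrelated loci at arbitrary positions. To displace the true pattern they would have to rival the real transcripts in number, and to mimic it they would have to join neighbours at exact splice sites. Recording distance, orientation and exons should expose them.

I also wonder whether ESTs, which favour transcript ends, would miss internal junctions. That will cost me entries, especially with long parents, but it cannot move a junction that I do see. Alternative first and last exons will shift some exon numbers, though probably too few to hide the peak.

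So I expect mostly neighbouring, same-strand parents, at relatively short distances, with the commonest junction joining the upstream penultimate exon to downstream exon two at their normal GT–AG sites. The upstream last exon and downstream first exon will usually be missing, since the former lacks a splice donor and the latter an acceptor. A minority will use other exons or include intergenic ones. The tally should reflect the supposed mechanism.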